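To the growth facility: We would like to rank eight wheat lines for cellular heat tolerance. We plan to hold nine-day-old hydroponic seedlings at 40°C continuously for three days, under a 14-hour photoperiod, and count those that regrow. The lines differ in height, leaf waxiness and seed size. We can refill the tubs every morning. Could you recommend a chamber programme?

Your plan exposes evaporating surfaces to days of heat, and your lines may differ in how readily they leak water. A full reservoir only helps as fast as water can be drawn from it. When hot air removes it faster, survival partly ranks how well each subject resists drying.

In your tubs, root uptake sets that limit, and waxiness may affect the loss. A line that conserves water could come first and be credited with heat-resistant cells.

Young hydroponic rice can die of shoot dehydration during several days near 42°C, and it survives better in near-saturated air despite losing evaporative cooling, probably because less water escapes. For wheat this is only a suspicion, and cooling might matter more, so we suggest two programmes at the same temperature, one at 65% relative humidity and one near saturation. Pilot the duration so that some plants live and some die, then run all eight lines in both. Record leaf temperature and relative water content for at least 36 hours. If the drier plants are no hotter, yet lose more water and die more often, dehydration probably dominates, and you should base your cellular ranking on the humid programme.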